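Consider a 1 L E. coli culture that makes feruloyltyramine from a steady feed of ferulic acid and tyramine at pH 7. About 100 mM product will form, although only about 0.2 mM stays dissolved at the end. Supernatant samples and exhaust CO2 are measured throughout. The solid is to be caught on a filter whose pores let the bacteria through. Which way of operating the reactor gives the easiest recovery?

Start with a simple balance on dissolved product C:

dC/dt = r − kA(C − S).

Here r is production rate, S is solubility, A is particle surface area and k is a growth coefficient. Initially A is zero, so C overshoots until particles nucleate. Afterward, C − S approaches r/(kA).

Seeds supply area immediately and remove the overshoot. However, a low C indicates ample surface, which need not mean large particles. Seeding does not raise titer, so the same mass is shared among N particles. Their diameter scales as N^(−1/3), and cake resistance per unit mass scales roughly as the inverse square of diameter. If seeding increases N, filtration slows.

This could explain why pure and crude seeds both tend to cause clogging here, although the size explanation is unverified and the evidence slight. Check by timing filtration and measuring recovery against an unseeded control.

Thus, add no seeds, feed about 5 mM/h, and accept the overshoot. Respiration temporarily falls by roughly half, and seeds would not prevent the fall. Vacuum-filter through 16–40 µm sintered glass at harvest, because prolonged cold storage also worsens filtration.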